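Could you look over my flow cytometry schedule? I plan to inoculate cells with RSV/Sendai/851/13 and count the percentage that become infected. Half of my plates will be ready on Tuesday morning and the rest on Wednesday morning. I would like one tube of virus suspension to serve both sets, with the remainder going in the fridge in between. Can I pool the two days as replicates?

Keep Wednesday's share at 20 °C. This clinical isolate loses essentially all infectivity during a day in suspension at 4 °C, along with over half of its prefusion F signal, although total F stays the same. Refrigerated virions still attach to cells but fail to fuse, so your second set would look almost uninfected.

A day at 20 °C largely preserves infectivity and partly preserves prefusion F. Move the inoculations as close together as your plates allow, record day as a factor when pooling, and put the tube in a 20 °C incubator between sessions.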